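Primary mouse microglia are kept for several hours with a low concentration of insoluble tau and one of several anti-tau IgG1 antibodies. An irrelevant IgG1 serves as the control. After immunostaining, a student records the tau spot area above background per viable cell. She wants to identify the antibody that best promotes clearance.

Should she choose the brightest wells?

No. Staining reflects entry minus breakdown, and effective Fcγ receptor engagement can roughly halve it. Choosing by brightness may favour the poorest clearer.

What should she calculate?

She should divide each candidate's measurement by the control's within the same preparation, subtract the result from one, and prefer higher scores.

How can she check her winner?

She should test its effectorless D265A variant. Staining should rebound, possibly to twice control, because complexes still enter but apparently escape efficient degradation. Evidence for this is limited, so her own check matters.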